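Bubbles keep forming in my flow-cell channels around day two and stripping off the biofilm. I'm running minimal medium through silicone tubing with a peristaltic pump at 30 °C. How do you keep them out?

The likeliest cause is medium releasing dissolved air as it warms, especially if it starts cold. Keep the reservoir at 30 °C or a degree or two above, equilibrated overnight with a sterile vent filter, and fit a bubble trap between the pump and each channel. An upright syringe barrel works, provided you bleed it before it fills with air.

Next is air drawn in through connectors or the silicone itself, which is very gas permeable. Push medium through the cell, keep the suction tubing short, and raise the reservoir above the pump. Put the waste outlet level with the cell or 10 to 20 cm above it, since a low outlet creates suction. Check the vent too, because a wet filter lets a vacuum build over a day or two.

To tell these apart, run sterile medium for three days and watch where bubbles first appear. A stream from one joint means a leak, while scattered bubbles in the warm section suggest outgassing. If they only form in inoculated channels, suspect metabolic gas and reduce the carbon source, or the nitrate if your organism denitrifies.

If they persist, add an inline membrane debubbler or switch to a syringe pump. Meanwhile, tilt the cell outlet upward so small bubbles leave before they grow, and run a spare channel per condition.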